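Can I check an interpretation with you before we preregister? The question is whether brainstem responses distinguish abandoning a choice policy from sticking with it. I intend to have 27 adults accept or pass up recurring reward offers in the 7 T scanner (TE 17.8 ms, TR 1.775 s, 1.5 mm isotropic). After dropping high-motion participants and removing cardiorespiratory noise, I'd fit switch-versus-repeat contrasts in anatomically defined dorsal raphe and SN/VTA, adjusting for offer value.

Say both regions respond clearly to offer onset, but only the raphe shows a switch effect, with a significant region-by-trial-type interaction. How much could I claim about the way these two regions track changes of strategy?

My first question is whether the scan could simply be missing a switch response in SN/VTA. The nigra is iron-rich, so its signal decays quickly at 7 T, and an interaction can arise if one region expresses the same neural change with a smaller BOLD gain. But 17.8 ms is a suitably short echo time, reasonably close to nigral T2*, and 1.5 mm voxels are adequate for this region. More directly, SN/VTA responds clearly to offers in the same data. For sensitivity alone to explain the result, its gain would have to be low enough to hide switching while leaving that response clear. Unless its offer response is much smaller than the raphe's, I find that unlikely. Extra noise alone would also widen the uncertainty without systematically producing an interaction.

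I also wonder about the raphe's proximity to the aqueduct and fourth ventricle. Residual pulsation or movement would need to differ between switch and repeat trials after your corrections, and resemble a haemodynamic response. That seems a modest risk, which an adjacent fluid mask could check.

Finally, I would make sure that switching isn't standing in for accepting. This would matter if switches and repeats contained very different proportions of acceptances, but switches on recurring offers run in both directions, and including the current choice in the model handles any imbalance.

So I think your interpretation stands. You could claim that dorsal raphe BOLD distinguishes changing a choice policy from repeating it, beyond offer value, and does so more strongly than SN/VTA, which was demonstrably responsive to the task. I would preregister the interaction as the key test and report both regions' offer responses alongside the SN/VTA switch estimate and its confidence interval. Claiming no SN/VTA effect would need an equivalence test, and the data would not establish that the signal is serotonergic or causes the switch.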